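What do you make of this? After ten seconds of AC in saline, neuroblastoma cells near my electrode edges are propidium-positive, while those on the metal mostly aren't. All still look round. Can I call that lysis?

Not yet. What you can report is membrane permeabilisation, most likely electroporation. Propidium enters through small pores that may reseal, so it doesn't show that a cell has died or released its contents. Roundness doesn't settle it either, because a lysed cell can leave a round ghost.

The pattern makes good sense. The field is strongest at the electrode edges and weak over the middle of the metal, which is nearly all at one potential. In saline near 1 MHz, negative dielectrophoresis also pushes unattached cells onto those sheltered centres. Heating or electrode reactions could contribute, the latter especially at tens of kilohertz or below, but I would mainly suspect them if you see bubbles, discoloured metal or staining that spreads well beyond the edges.

To find out what you have, I would do the following:

1. Load the cells with about 1 µM calcein AM for 20 to 30 minutes, wash, and film the exposure. Abrupt loss of green signal with propidium entry shows substantial leakage, although calcein is also a small molecule.
2. Expose a second sample without propidium, let it recover in warm medium for 30 minutes, and then add the dye. If the edge cells now exclude it, they have resealed. If they still stain, the damage is probably permanent. This is the most useful test if you only do one.
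3. Check for protein release, through loss of cytosolic GFP or lactate dehydrogenase activity in the collected fluid. Imaging is better if only a few cells are affected.

Include an unpowered control and a 0.1% Triton X-100 control for complete lysis. If your electrodes are opaque and you image through the substrate, the Triton control also reveals whether the metal is simply hiding fluorescence.

I would call it lysis once you see lasting permeability together with protein loss, ideally with fading phase contrast. If the cells reseal and you want them lysed, raise the voltage in steps of about 20%. To reach those on the metal, use narrower fingers or flow the cells across the edges. If your cells are in suspension, try flow before raising the voltage and compare outlet with inlet, since parked cells can survive a setting that lyses moving ones.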